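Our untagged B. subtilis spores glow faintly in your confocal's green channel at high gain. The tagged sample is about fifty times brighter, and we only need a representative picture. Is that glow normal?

Yes, that's normal. B. subtilis spores autofluoresce, largely from the coat, and it commonly shows in the green channel at high gain. With your tagged sample about fifty times brighter, it won't affect the picture.

Set the laser power and gain on the tagged spores so that the brightest pixels sit just below saturation, then take one image of the untagged spores at the same settings. They should look almost black. Use the same display range for both, and save a transmitted-light image of each to show that there are spores in the control field.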